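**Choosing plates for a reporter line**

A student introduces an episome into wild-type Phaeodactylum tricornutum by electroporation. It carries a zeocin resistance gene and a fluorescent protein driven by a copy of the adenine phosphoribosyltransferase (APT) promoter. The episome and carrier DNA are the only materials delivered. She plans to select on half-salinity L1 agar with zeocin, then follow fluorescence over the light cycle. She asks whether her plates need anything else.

Nothing delivered here disrupts the chromosomal APT gene, so the transformants will keep the enzyme. A supplement matters when newly made APT knockouts are selected on 10 µM 2-fluoroadenine, where 5 µg/ml adenine substantially improves their recovery. This student is only borrowing the promoter and selecting for antibiotic resistance. Adenine offers her no known benefit and can inhibit cells with working APT. She should use her ordinary zeocin plates, include a control electroporated without the episome, and screen the resulting colonies for fluorescence.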